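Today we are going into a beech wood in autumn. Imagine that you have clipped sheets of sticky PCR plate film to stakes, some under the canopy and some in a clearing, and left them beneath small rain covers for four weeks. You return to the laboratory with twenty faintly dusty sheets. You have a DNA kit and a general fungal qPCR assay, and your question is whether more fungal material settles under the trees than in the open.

Most of you would begin by getting the spores off the sheet. You would soak it in acetone or ethanol, discard it, evaporate the solvent and extract what remained. That can cost you every bit of your signal, even with a long soak. Nobody is sure whether the spores stay behind, the residue goes missing or dissolved glue upsets the cleanup.

So remember this above all: the film goes into the bead tube. You can then expect about as much DNA as if you had pipetted those spores in directly.

First, make sure the adhesive survives beating. Bio-Rad Microseal 'B' does, while carbon tape can break into clumps and give you nothing. Spike, beat and inspect any unfamiliar material.

Second, cut several 3 × 1 cm pieces per sheet, because spores can land unevenly. Bend each until just the edges touch, so that beads can strike the sticky face.

Third, place each piece in a PowerSoil Pro bead tube with 800 µL of lysis buffer. Beat at 4.5 m/s for three 45-second cycles separated by 15-second pauses, and cool on ice. Repeat the set and cool again. Finish the kit, eluting in about 36 µL.

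Fourth, check your recovery. Dry a tenfold spore series onto film overnight, and extract it beside matching aliquots without film, clean film and reagent blanks.

Fifth, fit your standards to Cq = m × log10(copies) + b. Efficiency is 10^(−1/m) − 1, and total copies are 10^((Cq − b)/m) times elution volume over template volume. Film copies divided by no-film copies should come out near one. The smallest load that always amplifies is your detection limit.

That check matters because support for this method is still slim, and your woodland spores may behave differently. Once it passes, average the pieces within each sheet and compare canopy with clearing.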